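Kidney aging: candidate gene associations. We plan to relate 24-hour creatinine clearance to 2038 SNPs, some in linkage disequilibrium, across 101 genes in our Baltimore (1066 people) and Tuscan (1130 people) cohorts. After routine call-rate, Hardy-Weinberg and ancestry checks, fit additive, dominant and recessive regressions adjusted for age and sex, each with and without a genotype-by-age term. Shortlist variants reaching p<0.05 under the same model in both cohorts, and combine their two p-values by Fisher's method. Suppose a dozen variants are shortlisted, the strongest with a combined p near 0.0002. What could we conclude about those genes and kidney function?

I start with what Fisher's method was built for: independent tests of one hypothesis chosen in advance. The cohorts are independent, but here the hypothesis is picked from 2,038 SNPs under six models, about 12,000 combinations.

How many would pass with no real effects? Each has a 0.05 × 0.05 chance, giving about 30 passes, or 15 if the directions must agree, which the plan doesn't require. The models overlap, so I'd expect fewer distinct variants, roughly 10 to 25 as planned. Linkage disequilibrium makes those hits cluster. A dozen is entirely ordinary.

Does the best one stand out? Any two p-values below 0.05 combine to below about 0.018, so apparent significance is guaranteed by selection. For 0.0002 to survive correction, there would have to be no more than about 250 effectively independent tests. I'd expect a few thousand, making a result that strong unsurprising by chance.

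I would conclude that these data establish no association between those genes and kidney function, although modest effects remain possible. I'd require matching directions, permute genotypes within each cohort while preserving linkage, and rerun the whole selection to obtain corrected significance. The leading variants then need testing in a third cohort under one fixed model.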